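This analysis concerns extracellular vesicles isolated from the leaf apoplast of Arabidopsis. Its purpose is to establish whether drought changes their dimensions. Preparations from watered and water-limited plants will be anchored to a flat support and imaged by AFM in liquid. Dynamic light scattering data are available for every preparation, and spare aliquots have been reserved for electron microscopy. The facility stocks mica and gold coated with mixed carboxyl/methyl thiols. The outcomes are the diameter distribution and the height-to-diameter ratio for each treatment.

The usual approach is to couple vesicles to activated gold with EDC/NHS and trust a volume correction to remove any distortion, but that correction cannot recover burst or uncaptured vesicles. A mixed carboxyl/methyl layer can yield low coverage, flatter particles and diameters near half the expected size. The primary support will therefore be mica with poly-L-lysine and glutaraldehyde. This preference rests on limited work with exosomes and may not hold for plant vesicles or against fully carboxylated or PEG coatings, so it will be validated first.

**Preparation.** Freshly cleaved mica will receive three successive 30-minute incubations, each followed by thorough washing in PBS at pH 7.2. These are 100–200 µL of 0.01% (w/v) poly-L-lysine, 100–200 µL of aqueous 0.2% glutaraldehyde, and about 15 µL of vesicles in a buffer without amines. Specimens will remain under PBS and be imaged within a day, using tapping mode and a cantilever of about 0.1 N/m.

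**Measurement.** Height H and half-height width W will be taken from about 100 particles per preparation. Tip broadening will be removed using D = W cos θ − 2r(1 − sin θ), where r is the tip radius and θ its half-angle. This approximation applies to rounded particles much taller than r. The ellipsoid estimate of diameter in suspension is (D²H)^(1/3).

**Validation.** H/D will be plotted against that estimate, with a falling trend read as greater flattening of larger vesicles. Its mean alone is insufficient, because small remnants may appear spherical. Distributions will be checked against electron microscopy and scattering, allowing for scattering's bias toward large particles. Low coverage with a missing upper tail will be treated as probable rupture or selective capture, and overly wide particles of normal height as probable aggregates. Failure will prompt testing of another support, and the one closer to the independent sizes will be adopted.

**Reporting.** Treatments will be compared on the same support. Shapes will be labeled as immobilized, since ratios around 0.6–0.7 are expected even on coated mica.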